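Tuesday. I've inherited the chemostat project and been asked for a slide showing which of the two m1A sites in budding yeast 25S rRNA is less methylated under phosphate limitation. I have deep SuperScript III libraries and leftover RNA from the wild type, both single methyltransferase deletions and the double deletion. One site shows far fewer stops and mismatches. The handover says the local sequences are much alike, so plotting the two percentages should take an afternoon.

What catches my eye is that similar local sequence is the only reason for putting these percentages on one scale. SuperScript III can pass m1A and insert the correct T, and similar sites need not hide equally often. A well-methylated position could look two or three times too low. I can't rank these, even provisionally.

I'll still calculate the signals. Arrest, a, is the fraction of reads covering the 3′ neighbour that end there, and m is the mismatch fraction among reads covering the site. Then s = a + (1 − a)m. Each deletion should remove its own signal, confirming m1A and giving me a background to correct for. Provided stopped and read-through cDNAs are recovered equally, occupancy lies between corrected s and 100%.

Could I just order matching oligos? Their mixtures would probably give a straight line, but I wouldn't know whether its slope applied to native 25S.

The leftover RNA is what will answer the question. I'll purify 25S from the sequenced preparations, digest it to nucleosides and request LC-MS with an isotope-labelled internal standard. Multiplying m1A/A by the number of adenosines in 25S gives m1A per molecule. Digestion pools the positions, so I need each single deletion to measure the site that remains. Those two values should sum to the wild-type total, allowing roughly 10% error. If they don't, I'll isolate site-specific fragments from wild-type RNA.

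Finally, dividing s by occupancy gives me a detection probability for each site, reusable only there and with this protocol. Following one site across later chemostat runs will be safer than comparing sites, though still semi-quantitative.

The evidence for unequal detection is slim, and folding is only a suspected cause, so I have no correction factor to borrow. My own probabilities will show whether it matters here. For now, the slide gets two ranges and no ranking.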